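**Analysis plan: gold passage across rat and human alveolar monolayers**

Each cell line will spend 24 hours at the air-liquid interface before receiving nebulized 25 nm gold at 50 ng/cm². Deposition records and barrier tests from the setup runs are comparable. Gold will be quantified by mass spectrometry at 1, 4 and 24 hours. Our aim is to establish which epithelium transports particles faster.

A quick ranking by basal gold could blame the cells for a delay caused by deeper surface liquid, which dilutes particles and lengthens their route. We will therefore pipette this liquid from unrinsed spare inserts at dosing time, calculate depth (µm) as 10 × volume (µL) / area (cm²), and add the nebulized depth. Layers under about 10 µm will be imaged confocally. Apical rinses, cells and basal medium will be assayed separately. Because depth's causal role is unproven, any lag accompanied by longer apical retention will be retested at equal depths, with barriers rechecked.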